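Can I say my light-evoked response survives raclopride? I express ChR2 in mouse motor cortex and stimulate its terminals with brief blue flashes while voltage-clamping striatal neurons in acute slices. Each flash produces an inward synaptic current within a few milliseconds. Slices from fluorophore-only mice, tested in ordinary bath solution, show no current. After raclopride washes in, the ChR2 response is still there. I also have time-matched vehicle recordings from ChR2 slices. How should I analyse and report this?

Best answer: Use the usual comparison of responses before and after wash-in, set against your vehicle recordings.

There is a similar-looking experiment in which drug-free light controls fall short. In a behaving mouse, a drug that suppresses activity can change how the animal reacts to visible light delivery. Opsin-free mice may then move during the flashes, so a rise in drugged opsin mice counts only if it exceeds the rise in equally drugged controls.

You are recording synaptic currents in slices. There is no animal to notice the flash and move, so that route to a false surviving response is absent. Your fluorophore-only slices already address whether the flash itself produces a signal on your rig. You can proceed as follows.

1. Apply your normal quality criteria for series resistance, holding current and baseline stability, because a deteriorating recording can resemble a drug effect.

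2. Confirm that light power, pulse width and the interval between flashes stayed constant within each recording.

3. For each cell, average the sweeps in a fixed baseline window and in a fixed window after the bath has equilibrated. Measure the current amplitude the same way in both.

4. Calculate each cell's change in amplitude. Do the same for vehicle cells at matching times, which accounts for rundown.

5. Estimate the mean change under raclopride minus the mean change under vehicle, with a confidence interval. Cells from one mouse are not independent, so use animal averages or a mixed model.

6. Report the amplitude remaining under raclopride alongside that difference, and show representative traces.

If a clear current remains at its usual latency, you can say that evoked transmission persists at that raclopride concentration. To say it is essentially unchanged, you also need an interval narrow enough to exclude a meaningful change. Keep the conclusion to this synapse under your recording conditions.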